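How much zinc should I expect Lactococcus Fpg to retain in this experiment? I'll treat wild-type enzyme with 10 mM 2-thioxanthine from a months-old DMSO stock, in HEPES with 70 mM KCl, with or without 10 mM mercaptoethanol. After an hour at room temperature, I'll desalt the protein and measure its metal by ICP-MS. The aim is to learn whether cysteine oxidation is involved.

Best answer: Your measurement records how far a one-way process has gone, whereas your additive changes how quickly it goes. Given enough time, protected and unprotected samples both run out of material to lose.

If your stock is active, expect little zinc in either. Release under these conditions can run at roughly 0.07 per minute, and equimolar thiol at best halves that. At those rates, an hour leaves about 12% with mercaptoethanol and under 2% without. Two nearly empty proteins could persuade you that oxidation plays no part. Your own rate is uncertain, because the oxidant is a disulfide that develops in DMSO. The thione itself doesn't inhibit at 400 µM.

Failure of a thiol to preserve the zinc doesn't clear the preparation of oxidising the finger. Look for the disulfide by LC-MS, and run fresh, DMSO-free compound too. Replace the endpoint with continuous readings at 500 nm, using 100 µM of the zinc dye PAR, 5 µM enzyme and no EDTA. Fit A(1 − exp(−kt)), and compare k for no reductant, equimolar mercaptoethanol and fivefold excess TCEP, all at one compound concentration.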